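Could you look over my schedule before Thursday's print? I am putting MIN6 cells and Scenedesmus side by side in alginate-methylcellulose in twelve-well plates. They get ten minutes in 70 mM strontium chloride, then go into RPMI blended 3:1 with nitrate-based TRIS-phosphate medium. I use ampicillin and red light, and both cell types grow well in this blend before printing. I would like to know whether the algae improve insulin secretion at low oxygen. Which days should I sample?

Sample on days one, four and seven, but make one change on Thursday first. As soon as you remove the strontium, fill each well with enough of your nitrate-based TRIS-phosphate (TP) medium to submerge the print. Leave it for five minutes, then swap it for the blend.

Good growth before printing doesn't show that the algae will survive going from crosslinker into that medium. They can come through looking fine and be dead a few days later, leaving you to conclude that they do nothing for secretion. Use a timer, because a dip barely helps. The TP already in your blend won't protect them, and plain buffer is an untested substitute.

This has only been established for one strain, so set aside some unsoaked wells and some algal prints in pure TP. Follow greening and yield, (Fm′ − F)/Fm′, taking F as steady fluorescence in the light and Fm′ during a saturating flash. If soaked prints start low, check oxygen, as catching up can take four to seven days.

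Finally, run live/dead staining on soaked and unsoaked MIN6 cells. A respectable stimulation index can hide a mostly dead population.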